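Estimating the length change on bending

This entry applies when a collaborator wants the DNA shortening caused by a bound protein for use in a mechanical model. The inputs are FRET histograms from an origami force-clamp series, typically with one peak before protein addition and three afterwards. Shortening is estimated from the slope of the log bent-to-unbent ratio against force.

1. Measure the labelled DNA with protein but without origami, under matched conditions. Protein-free blanks miss background requiring both.
2. Compare forces, including zero, sequences and proteins. Middle density persisting throughout, but only on origami, indicates background. Otherwise, investigate it before continuing.
3. Fix that background's Gaussian area using well-resolved, normalised histograms, so it cannot absorb real signal.
4. Plot ln(A_bent/A_unbent) against force and multiply the slope by −kT. Exclude the background, because counting it as bent understates shortening.
5. Repeat with other plausible areas to see how far the estimate moves.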